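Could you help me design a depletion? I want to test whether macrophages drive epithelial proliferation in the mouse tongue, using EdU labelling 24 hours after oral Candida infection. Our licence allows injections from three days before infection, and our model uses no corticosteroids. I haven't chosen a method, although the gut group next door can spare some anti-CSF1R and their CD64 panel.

Steroid effects on epithelial growth would be the usual concern, but your model avoids them. I'm more interested in your choosing cells by molecules validated in another organ. Each tissue has its own mixture of lineages, and a supposedly exclusive tag can belong to several. Chromatin researchers meet this when a histone mark used to recognise enhancers also occurs around repressed promoters, so that proteins sitting there are wrongly called enhancer binders.

Your borrowed tags would be CSF1R and CD64, and your misfiled population would be Langerin⁺ dendritic cells. Any change in EdU could be blamed on macrophages that were still present.

On the limited evidence available, four days of CSF1R blockade strips those dendritic cells from the infected tongue but leaves Langerin⁻ macrophage-like cells at about control numbers. Nobody knows why. The dendritic cells are also CD64-high, so the panel would disguise the mistake.

Don't use that short course as your macrophage test. Pilot any alternative against infected controls, taking absolute counts of CD11c⁺MHCII⁺ cells divided by Langerin and CD11b. Start the EdU work once you have a treatment that lowers the macrophage-like cells and spares the Langerin⁺ ones.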